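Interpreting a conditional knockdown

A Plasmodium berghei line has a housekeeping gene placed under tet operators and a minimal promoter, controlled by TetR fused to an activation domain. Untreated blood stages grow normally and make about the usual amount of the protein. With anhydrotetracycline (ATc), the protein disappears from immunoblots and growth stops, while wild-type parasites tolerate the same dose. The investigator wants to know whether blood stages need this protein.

Compare treated and untreated growth across independent experiments, and conclude that the protein is needed if arrest consistently follows depletion. Check any late outgrowth for lost regulation.

A matched, single-copy TetR-only line would be necessary if the claim were that the fused domain activates transcription. TetR alone can drive expression in this parasite, and ATc withdraws both contributions together. Here, however, the claim concerns the depleted protein. Whichever part of the regulator drives the gene, expression supports normal growth and the drug shuts it off. The ordinary comparison is sufficient.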